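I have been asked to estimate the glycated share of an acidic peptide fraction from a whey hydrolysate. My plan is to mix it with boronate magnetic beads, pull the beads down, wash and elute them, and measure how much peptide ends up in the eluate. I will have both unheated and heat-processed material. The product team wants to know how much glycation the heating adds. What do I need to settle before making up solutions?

I should compare two binding buffers first: 100 and 250 mM ammonium acetate, both at pH 8.6 without MgCl2, with unheated and heated material in duplicate.

Habit says to use 250 mM, perhaps with magnesium, and call everything captured glycated. But on a boronate column, at least one small, acidic, non-glycosylated protein binds heavily at 250 mM even when it has little or no glycation. At 100 mM only a few percent binds. Peptides on beads may behave differently, which is why I need my own comparison.

I will wash in each binding buffer and elute with 400 mM sorbitol added to it. If the unheated fraction barely binds at 250 mM, that buffer can stay. If it takes 100 mM to bring it down to a few percent, and the heated fraction remains clearly higher in both replicates, I will adopt 100 mM.

Whey can already carry sugars, so a persistently high control, or a lost gap, sends me to mass spectrometry of eluate and supernatant before choosing. I will set up those eight tubes first.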